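Dear colleague,

An experiment can lose a real effect when its supposedly idle control produces a similar signal.

Consider bacteria built to catch non-infectious virus particles by an envelope protein. Particles lacking that protein ought to reveal background sticking, yet they can exaggerate it, probably because their remaining glycoproteins attach to the bacteria. Deduct their signal and some true capture disappears. A close imitation can bring activity of its own.

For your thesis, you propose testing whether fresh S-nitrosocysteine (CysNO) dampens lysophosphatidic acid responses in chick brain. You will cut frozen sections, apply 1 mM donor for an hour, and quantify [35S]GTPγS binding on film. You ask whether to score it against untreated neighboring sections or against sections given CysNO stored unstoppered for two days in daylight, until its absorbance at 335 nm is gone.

The latter choice verifies that one ingredient has left, without asking what the remainder does. Any action in the treatment's direction is then silently credited to background. Your stored solution resembles those stripped particles, though the chemistry is unrelated. Should it dampen the response too, you might report no inhibition, or enhancement, in a tissue that is really inhibited.

Take the untreated sections. Lost absorbance does not make CysNO inert: after two days in light and air it virtually extinguishes receptor responses in rat sections, probably through products that remain unidentified. The evidence is narrow, so check chick tissue by running stored donor as an additional treatment, with pH-matched vehicle, across several receptors. Reject it as a control if it alters their responses. Rest your claim of specificity on reversal by 1 mM dithiothreitol during labeling and on agreement between fresh CysNO and fresh S-nitrosoglutathione.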